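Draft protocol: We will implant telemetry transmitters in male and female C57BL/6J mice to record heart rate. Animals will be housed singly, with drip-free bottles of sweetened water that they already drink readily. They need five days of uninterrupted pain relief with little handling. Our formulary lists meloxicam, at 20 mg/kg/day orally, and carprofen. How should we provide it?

Comments: Reluctance to use the bottles is unlikely, since these mice already accept them. However, a bottle lets the animal set the dosing schedule. When intake pauses for much longer than a drug's half-life, little drug remains, however adequate the daily total.

Mice drink mainly at night, and meloxicam's half-life in them is about 2.3 hours. Bottle weights would suggest full cover while daytime levels fell below the estimated therapeutic range, possibly letting pain affect your heart-rate records. Agree these steps with the veterinarian:

1. Rule out the listed meloxicam regimen. Besides leaving gaps, five days of it can injure the gut and cause serious illness, particularly in females.
2. Consider carprofen in water, which has better evidence of stable levels, and confirm that it relieves pain after implantation.
3. Cover surgery and early recovery separately.
4. If the regimen is untested, check gut histology and end-of-dark and end-of-light plasma in both sexes, sampling early and late in treatment.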